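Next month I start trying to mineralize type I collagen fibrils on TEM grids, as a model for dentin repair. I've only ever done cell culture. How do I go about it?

Start with reconstituted collagen and a calcium phosphate solution stabilized by polyaspartate, which delays precipitation so that mineral can enter the fibrils. Book TEM training now, and buy anticapillary tweezers and carbon/Formvar-coated gold or nickel grids, since copper corrodes.

Dilute acid-soluble rat tail collagen to about 50 µg/mL in 50 mM glycine and 200 mM KCl, pH 9.2. Float grids film side down on drops overnight in a humid dish, then rinse. Negatively stain one with uranyl acetate, with your facility's help, and confirm 67 nm banding before continuing. Crosslinking with 0.05% glutaraldehyde for an hour, followed by thorough rinsing, helps fibrils survive.

Prepare 9 mM calcium chloride and 4.2 mM dipotassium phosphate separately in Tris-buffered saline, pH 7.4 at 37 °C, and filter both. Add polyaspartate (roughly 10 to 30 kDa) to the calcium first, then mix in an equal volume of phosphate, aiming for 75 to 100 µg/mL polymer. Float grids on this in sealed dishes at 37 °C. Avoid the CO2 incubator, which shifts the pH.

Collect duplicates at 6, 24, 48 and 72 hours, rinse briefly in water, dry and image unstained. Look for dark fibrils with lengthwise crystals, and confirm apatite by electron diffraction. A polymer-free control should give mostly external clumps. If your samples do too, increase the polymer. If they stay empty, reduce it or wait longer.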